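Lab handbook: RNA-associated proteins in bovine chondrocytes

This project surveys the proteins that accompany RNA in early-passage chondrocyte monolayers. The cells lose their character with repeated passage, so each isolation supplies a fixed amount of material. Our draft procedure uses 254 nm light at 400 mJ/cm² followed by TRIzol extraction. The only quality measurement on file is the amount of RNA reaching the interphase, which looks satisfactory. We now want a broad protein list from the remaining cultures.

The quality check measured RNA, but the product we need is protein. A few crosslinks can drag a whole transcript to the interphase while most of its proteins are lost. Mild formaldehyde retains much more protein than UV, so use it for this survey.

1. Fix with 0.1% formaldehyde in PBS for 10 minutes at room temperature, then quench with 125 mM glycine for 5 minutes. This step matters most for yield. Do not strengthen it, since purity with heavier fixation is unestablished.
2. Lyse up to about 50 million cells in 1 mL TRIzol, add 200 µL chloroform, centrifuge and keep the interphase. Perform three separations altogether to remove free protein.
3. Precipitate with methanol. Resuspend in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS, and heat at 95 °C for 20 minutes to dissolve the pellet.
4. Cool, add 2 µg RNase A/T1 for two hours at 37 °C, then add another 2 µg overnight. This removes the RNA holding proteins at the interphase.
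5. Separate again and precipitate the organic phase, where the released proteins now lie.
6. Before scaling up, blot equal fractions of formaldehyde, UV, uncrosslinked and no-RNase preparations. Look for RNase-dependent hnRNP C and SRSF1, without actin or histone H3. This check is necessary because the evidence covers only a few markers in HEK293T cells.
7. After mass spectrometry, remove glycoproteins, which reach the interphase without RNA. Choose the cutoff that maximizes true-positive rate minus false-positive rate on reference lists. Be lenient against the uncrosslinked control, because proteins with RNA recognition motifs can be recovered there too.
8. Retest important candidates with UV, since formaldehyde also retains proteins that merely touch a binder.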